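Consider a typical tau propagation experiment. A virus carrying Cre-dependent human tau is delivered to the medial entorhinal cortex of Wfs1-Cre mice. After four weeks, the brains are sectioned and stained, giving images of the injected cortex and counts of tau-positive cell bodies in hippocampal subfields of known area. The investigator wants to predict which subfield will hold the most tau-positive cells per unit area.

Tau originates in neurons that both express Cre and receive virus, then travels along their projections. Genotype sets the first condition and needle position sets the second, so genotype alone need not determine the destination. At AP −4.85 and ML +3.45 mm, DV −3.3 produces CA1-selective spread, while −3.7 produces dentate spread with reduced CA1 labeling.

Therefore, classify placements blind to outcome and calculate D = CA1 count/area − dentate count/area, keeping depths separate. Predict positive D dorsally and, tentatively, negative D ventrally. Evidence remains limited, so verify both projections with a reporter.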